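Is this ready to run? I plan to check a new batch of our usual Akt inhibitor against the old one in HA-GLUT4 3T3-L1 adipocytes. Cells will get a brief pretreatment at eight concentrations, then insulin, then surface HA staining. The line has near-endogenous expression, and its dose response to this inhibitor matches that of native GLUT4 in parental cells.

Best answer: You're letting a tagged protein speak for the native one, which becomes risky when it is validated with one type of perturbation and used with another. GLUT4 reporters can respond properly to drugs and yet, for reasons unknown, miss much of what gene knockdown does to endogenous GLUT4.

You aren't depleting anything, though. Acute treatment with this very inhibitor is the use for which your line is validated, so go ahead. Put both batches on the same plates with basal and vehicle controls, stimulate for 20 minutes in bicarbonate-buffered medium, and compare the fitted half-maximal inhibitory concentrations.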